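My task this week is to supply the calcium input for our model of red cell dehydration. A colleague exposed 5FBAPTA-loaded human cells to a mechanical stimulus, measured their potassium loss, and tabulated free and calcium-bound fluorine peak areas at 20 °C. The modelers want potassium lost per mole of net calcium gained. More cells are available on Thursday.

In red cells, part of the calcium-carrying 5FBAPTA gives no visible peak at 20 °C, probably because it is attached to hemoglobin. That part may hold a third or so of the chelated calcium. If I use the table, my denominator will be too small and each calcium ion will seem to release too much potassium.

Thursday therefore needs new paired measurements. I'll sample stimulated and resting cells before and after incubation, wash away external calcium with saline, and break them open by freezing and thawing. Fully relaxed spectra at 37 °C should reveal the broad resonance near 7.3 ppm, P, alongside free F and bound B.

P belongs with the calcium, so the amount I want is C × (B + P)/(F + B + P). Standard addition of the chelator's potassium salt, after the potassium assay, supplies C per liter of cells. I'll divide potassium loss by calcium gain, both corrected for resting controls.

Support for the one-third figure is slim. Cooling one lysate to 20 °C will show me what our old conditions concealed.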